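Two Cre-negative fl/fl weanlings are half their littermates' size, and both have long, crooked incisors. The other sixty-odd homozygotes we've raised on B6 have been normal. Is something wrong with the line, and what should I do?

The line is very probably fine. This sounds like malocclusion, which occurs sporadically in B6 mice, and the pups are small because they can't eat properly. With no Cre and sixty normal homozygotes, the floxed allele is an unlikely cause.

- Have veterinary staff see both today, and put moistened chow or diet gel on the cage floor with easily reached water.
- Euthanasia is usually the kindest choice for pups this stunted, because the misalignment is generally permanent and the incisors keep growing.
- If one is irreplaceable, trained staff can trim the teeth every one to two weeks, usually for life, with regular weighing. Poor early growth will still make it a questionable control.
- Don't breed either animal. Check the teeth of their parents and littermates, and look at whether the two share parents.

If they came from the same pair, I'd replace those breeders with mice from unaffected families, since susceptibility is partly inherited. Should cases keep appearing across pairs, backcross to fresh stock of your B6 substrain and record whether the problem follows the family or the floxed genotype.

Otherwise, carry on breeding as usual. Add an incisor check at weaning and whenever a pup looks small, so you catch the next one before it loses much ground.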